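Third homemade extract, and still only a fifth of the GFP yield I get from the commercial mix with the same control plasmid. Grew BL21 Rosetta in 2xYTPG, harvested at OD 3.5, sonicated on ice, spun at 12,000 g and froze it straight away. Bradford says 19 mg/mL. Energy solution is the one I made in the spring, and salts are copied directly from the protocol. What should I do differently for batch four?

My best bet is a late harvest plus incomplete lysis, since good extracts usually contain 30 to 40 mg/mL protein.

Harvest batch four at OD 2 to 2.5, drain the washed pellet well and resuspend at 1 mL per gram. Sonicate 1.5 mL portions at roughly 300, 550 and 800 J in 10 second pulses. After spinning, give half of each a 60 minute runoff at 37°C and spin again, which often greatly helps sigma 70 promoters. A T7 plasmid needs added polymerase or an induced DE3 strain.

Before growing anything, titrate magnesium glutamate (2 to 14 mM), then potassium glutamate (40 to 160 mM), in batch three, because optima vary between extracts. Compare fresh energy solution alongside, as yours may have degraded. You might rescue what you already have.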